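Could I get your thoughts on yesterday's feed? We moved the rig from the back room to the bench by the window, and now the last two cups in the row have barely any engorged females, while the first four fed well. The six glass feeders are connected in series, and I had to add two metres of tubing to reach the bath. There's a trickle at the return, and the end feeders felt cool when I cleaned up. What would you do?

It sounds as though the end feeders were too cold to attract the females. The extra tubing adds resistance and loses heat, and at a trickle the water cools considerably as it passes through six feeders. A draught from the window would make that worse.

I'd first look for kinks and trapped air, top up the bath and check that the pump inlet is clear. Then move the bath beside the rig, at the same height, and shorten and insulate the tubing. You want a steady stream at the return. If it still trickles, use a stronger pump or split the feeders into two parallel runs of three. Avoid turning up the bath to compensate, as that could overheat the first feeders.

Before the next feed, put water in the blood wells, circulate for 15 to 20 minutes and probe each one. Aim for about 37°C, with no more than a degree between first and last. If temperatures are even but those cups still feed poorly, shade them from the window and swap cup positions to see whether the problem follows the spot or the mosquitoes. The back room is your fallback.

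If yesterday's feed was infectious, flag those two cups, since cooling can trigger gametocytes prematurely and lower infection even in the females that fed.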